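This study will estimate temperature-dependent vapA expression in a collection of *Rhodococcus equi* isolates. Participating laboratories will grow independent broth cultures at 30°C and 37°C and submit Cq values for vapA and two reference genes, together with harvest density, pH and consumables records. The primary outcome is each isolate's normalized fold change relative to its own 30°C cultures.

Use only glass-grown 30°C cultures as calibrators, with starters and 37°C partners also grown in glass. Plastic can elevate baseline vapA by more than an order of magnitude, making a responsive isolate appear unresponsive. Reference-gene normalization cannot remove real induction, and standardizing on one catalog number leaves differences between lots uncontrolled.

Data from plastic will be admitted only when several vessels from the recorded lot match glass at 30°C within replicate variation, under equal fill and shaking. Because transcript evidence across strains is lacking, these comparisons will be reported by isolate.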